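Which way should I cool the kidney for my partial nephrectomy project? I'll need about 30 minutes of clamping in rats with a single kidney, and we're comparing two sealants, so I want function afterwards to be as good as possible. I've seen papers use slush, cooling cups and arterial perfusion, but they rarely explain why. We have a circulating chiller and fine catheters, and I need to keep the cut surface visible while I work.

Use a cooling cup run from your chiller. A rat kidney is small enough to cool from the surface within minutes, and a cup leaves the cut face visible and dry, which matters for sealants.

1. Mobilize the kidney and seat it in a cup with a slot for the pedicle, leaving the pole exposed. Insulate the underside and keep the ureter clear.
2. Start with the chiller at about 4 °C, aiming for 10 to 15 °C in the tissue. Calibrate with a needle thermocouple in a pilot animal.
3. Clamp, cool for three to five minutes, then resect a consistent amount, weighing the piece.
4. Blot, apply the sealant, and unclamp at the same time point in every rat, removing the cup as you do.
5. Keep core temperature at 37 °C throughout, and measure creatinine at baseline and on days 1, 3 and 7.

Slush over gauze is a good fallback if the cup won't fit, though meltwater wets the field and chills the rat. I'd skip arterial perfusion, which adds vessel injury and washes out the blood that some sealants rely on. It earns its place with much longer ischemia, using a preservation solution at 4 °C. Over 30 minutes, a cold saline flush can leave function worse than no cooling at all, probably by swelling tubular cells. That may not hold in every setup, so pilot any flush against clamping alone.

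Test both sealants on cold tissue beforehand, since cooling can slow setting, particularly of fibrin products, and bias your comparison.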